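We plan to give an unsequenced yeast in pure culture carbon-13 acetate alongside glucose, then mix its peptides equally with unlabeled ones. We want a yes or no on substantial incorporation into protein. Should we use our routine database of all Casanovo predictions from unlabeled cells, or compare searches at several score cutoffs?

**Best answer:** Heavy isotopes can defeat de novo sequencing, but your predictions come from unlabeled cells.

Your routine does put many rivals in pursuit of single assignments, and wrong occupants can exclude right ones. Something similar possibly explains why a second substrate can obstruct a transporter's drug export. Here, same-mass variants can take spectra from true peptides. In communities, this sends label to the wrong taxon or none, which justifies filtering above 0.99 before searching.

For that to mislead you, your answer must depend on the exact sequences. You have one organism, and a misnamed peptide still points to the same measured isotope pattern, heavy or not. Use the routine database at a 1% false discovery rate, and compare those patterns with the unlabeled cells.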